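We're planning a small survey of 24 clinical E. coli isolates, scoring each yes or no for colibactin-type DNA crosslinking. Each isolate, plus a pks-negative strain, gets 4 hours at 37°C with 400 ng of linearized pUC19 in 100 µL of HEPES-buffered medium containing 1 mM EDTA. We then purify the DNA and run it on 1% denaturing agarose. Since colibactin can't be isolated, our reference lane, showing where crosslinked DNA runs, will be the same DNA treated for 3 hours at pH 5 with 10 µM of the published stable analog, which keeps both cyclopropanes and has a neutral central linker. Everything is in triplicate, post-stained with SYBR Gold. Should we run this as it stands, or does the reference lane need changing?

A denaturing gel reports whether the two strands of a DNA molecule are covalently joined. Uncrosslinked pUC19 separates into single strands, whereas a molecule with even one interstrand link stays together and migrates more slowly. The position depends on the DNA, with a negligible contribution from the small molecule forming the link.

The analog's neutral linker could give it different binding affinity or sequence preference from natural colibactin. That would matter for mapping sites or calibrating potency, but this lane only marks a position. Both cyclopropanes, the groups that alkylate the opposing strands, are retained, and a lower yield would give a fainter band in the same place. The difference in pH is similarly harmless, since mild acid favours the analog's reaction and the samples are compared under common gel conditions. Acid or heavy alkylation can produce strand breaks, but three hours at pH 5 is mild, and a sensitive stain should reveal even a modest intact crosslinked fraction.

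Incomplete denaturation could imitate crosslinking, but it would also show in the pks-negative lane. Closed circular DNA can resist strand separation, but the substrate is linearized, and any plasmid released by an isolate would have to be both abundant and coincidentally placed to mislead. Bacterial nucleases could erase a positive signal, but EDTA restrains them, and degradation would be evident as loss of the single-stranded band too, which looks different from a clean negative. SYBR Gold detects both forms, and unequal staining matters little for a yes or no score. Because it is applied afterwards, it cannot alter migration.

None of these concerns undermines the reference for its stated purpose, and the negative strain and triplicates already support the scoring. With high confidence that the analog will mark the correct position, the survey should be run as it stands.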